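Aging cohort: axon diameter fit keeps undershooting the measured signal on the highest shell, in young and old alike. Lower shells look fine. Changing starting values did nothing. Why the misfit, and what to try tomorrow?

My best bet is the Rician noise floor, which lifts the weakest signals regardless of age. Next is a missing compartment of nearly immobile water, then a constraint such as axial diffusivity fixed too high.

Tomorrow I'll estimate a noise map from the raw lower shells using MP-PCA. If top-shell signals fall below about three sigma, especially along the fibers, I'll refit a few subjects per group with a Rician likelihood (noncentral chi for sum-of-squares reconstruction). If phase was saved, real-valued data are better still.

If the excess survives, I'll add a dot compartment, then separately free the diffusivity and check for diameters stuck at their lower bound. Dropping the shell is my last resort, since it carries most of the diameter sensitivity. I'll also compare SNR between groups, because unequal bias could mimic aging.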